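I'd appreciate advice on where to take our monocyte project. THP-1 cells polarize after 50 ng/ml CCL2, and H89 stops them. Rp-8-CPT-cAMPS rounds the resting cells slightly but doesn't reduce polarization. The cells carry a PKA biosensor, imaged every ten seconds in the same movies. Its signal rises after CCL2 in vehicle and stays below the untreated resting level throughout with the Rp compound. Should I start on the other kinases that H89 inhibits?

Yes, go ahead. An Rp antagonist can give a false negative when stimulation raises cAMP enough to outcompete it, and then you would retest with three- to fourfold less chemokine. Your biosensor shows that PKA stays suppressed at the working dose in the very cells that polarize, so that retest is unnecessary.

Start with ROCK, which H89 inhibits and which regulates cell shape. Test Y-27632 at your present CCL2 dose, compare each treatment with its own unstimulated control, and confirm any effect by knockdown. Show the biosensor traces beside the polarization data.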